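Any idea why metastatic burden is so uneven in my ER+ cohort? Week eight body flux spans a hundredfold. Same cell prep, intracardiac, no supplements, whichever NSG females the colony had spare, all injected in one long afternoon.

The main suspects are uneven delivery and the ages of those spare mice. Intracardiac injections often partly miss the left ventricle, and cells settle, clump and die over an afternoon. Colony spares can also differ by many months. Some ER+ lines that need estradiol in young mice grow in both body and brain without it in mice over a year old, so your oldest animals could be the brightest.

Plot log flux against day zero signal, birth date and injection order. Weak or chest-confined initial signal means a poor injection, while a decline through the afternoon implicates the suspension. Similar starting signals that fan out by age point to the host. Without early images, tumor around the heart at necropsy suggests a miss. Reimage the dimmest mice with fresh luciferin first, since a failed intraperitoneal dose mimics low burden.

Next time, use females born within two weeks of each other, typically 8 to 10 weeks old, or pilot a separate aged cohort if you want growth without supplements. Prepare cells hourly, strain them, keep them on ice and remix before each 100 microliter injection, using ultrasound guidance if available. Image immediately and exclude misses by a preset rule.

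If the spread persists or young mice show little growth, pilot low-dose estradiol, watching for urinary retention. Tenfold variation can survive good technique, so randomize on established signal and analyze each mouse's growth rate, which may also rescue this cohort.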